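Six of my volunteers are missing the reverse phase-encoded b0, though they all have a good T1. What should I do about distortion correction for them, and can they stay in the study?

Yes, they can almost certainly stay. I'd use Synb0-DisCo, which synthesises an undistorted b0 from the T1 and your existing b0, giving topup a substitute for the missing scan.

Give it the b0, the T1 and an acquisition parameters file with two rows. The first holds your real phase-encoding direction and total readout time, and the second has the same direction with a readout time of zero, marking the synthetic image as undistorted. Pass the topup output to eddy with every volume indexed to the first row, keeping your other settings the same as for everyone else. You'll need a FreeSurfer licence file, and the stripped option if your T1 is already skull-stripped. Afterwards, overlay the T1 white matter boundary on the corrected b0 and inspect the orbitofrontal cortex, temporal poles and brainstem.

The main risk is a small systematic difference between methods. To measure it, take five to ten volunteers with complete data, process them both ways and compare your actual outcome measures. If the difference is small next to the effect you're studying, keep the mixed pipeline, report it and repeat the main analysis without the six. If it's appreciable, or the six fall mostly in one group, I'd use Synb0-DisCo for everyone, since a covariate based on six people offers limited protection.

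Before starting, check those sessions for a gradient-echo field map or an opposed spin-echo pair acquired for fMRI. Either gives you a measured field, which I'd prefer provided the shim didn't change. If there's neither and Synb0-DisCo struggles, as it can with large lesions or very young brains, try ANTs SyN registration to the T1, restricted to the phase-encoding axis. I'd only exclude someone if clear misalignment remains in the regions you need.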